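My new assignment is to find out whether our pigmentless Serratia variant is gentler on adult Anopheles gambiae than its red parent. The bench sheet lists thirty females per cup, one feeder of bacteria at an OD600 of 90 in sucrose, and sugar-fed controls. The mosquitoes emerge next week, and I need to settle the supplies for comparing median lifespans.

I need more feeders, because that thick suspension would be their only drink. Going without clean water could erase much of a gentle variant's survival advantage, while costing the parent's hosts relatively few days. Sugar-fed controls would never reveal this, since they can drink freely.

Both strains and the controls will get sterile water on separate cotton throughout, with parallel cups from the same cohort left without. I will calculate the lifespan gap under each arrangement. The distortion's size is poorly established, so those parallel cups will be my check.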